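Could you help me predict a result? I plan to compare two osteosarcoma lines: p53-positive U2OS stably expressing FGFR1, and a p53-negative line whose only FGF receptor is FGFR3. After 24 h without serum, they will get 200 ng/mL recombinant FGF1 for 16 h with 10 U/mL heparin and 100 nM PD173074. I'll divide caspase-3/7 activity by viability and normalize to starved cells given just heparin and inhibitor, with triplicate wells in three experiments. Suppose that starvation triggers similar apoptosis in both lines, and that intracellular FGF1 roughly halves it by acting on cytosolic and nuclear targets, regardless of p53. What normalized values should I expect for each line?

If FGF1 halves apoptosis regardless of p53, the obvious prediction is about 0.5 in both lines.

That requires the added protein to reach the cytosol and nucleus in both, however. Endocytosis alone leaves it inside vesicles, and crossing their membrane depends on the receptor type. FGFR1 and FGFR4 support this translocation, which can proceed with the receptor kinase inhibited. FGFR3 binds and internalizes FGF1 but does not support appreciable translocation. Meanwhile, 100 nM PD173074 inhibits both FGFR1 and FGFR3, largely removing protection through ordinary receptor signalling. Heparin stabilizes FGF1 but cannot supply the missing route.

The resulting difference would look like a requirement for p53, although it would arise from delivery. To separate the two, express FGFR1 or FGF1 itself in the p53-negative line, or knock down p53 in U2OS-FGFR1. Check delivery by fractionation that separates cytosol and nuclei from endosomes.

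As designed, expect roughly 0.5 for U2OS-FGFR1 and close to 1.0 for the FGFR3-only line.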